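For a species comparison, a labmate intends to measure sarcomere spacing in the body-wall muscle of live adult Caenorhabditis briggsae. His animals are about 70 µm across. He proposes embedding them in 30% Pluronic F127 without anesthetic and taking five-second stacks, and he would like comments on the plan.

Set F127 does not stop adult C. elegans crawling. They move roughly 100 µm in five seconds, or about 25 µm with 40 µm spacers, which would scramble sarcomeres. Pressing the coverslip onto 30 µm beads in the gel leaves 1–2 µm at mid-body and tail, with the nose still moving. Those figures belong to C. elegans, and results differ across labs, so he should film his C. briggsae briefly with and without compression, judging movement per stack against sarcomere spacing. My advice is to pilot the 30 µm mount in short sessions.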